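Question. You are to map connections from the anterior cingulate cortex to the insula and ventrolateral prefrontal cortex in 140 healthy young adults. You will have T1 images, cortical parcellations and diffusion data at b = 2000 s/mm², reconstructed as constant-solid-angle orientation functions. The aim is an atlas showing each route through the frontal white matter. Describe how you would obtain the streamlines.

Model answer. These routes are minor paths that must cut across major ones. An algorithm that chooses its next step by signal strength tends to join the major path at such a junction, even when it chooses with some randomness.

The junction here lies where lateral fibers meet the cingulum, forceps minor and anterior thalamic radiation. These anterior–posterior bundles dominate the orientation functions, so an ordinary atlas would omit real connections. Expect the insular route to be missing in roughly two thirds of people.

Begin with unmodified, anatomically constrained tracking. If lateral streamlines are scarce and the intervening orientations run mainly front to back, reweight the crossing.

On a template, take the coronal slice at the anterior tip of the cingulate sulcus. Draw a horizontal line from the top of the orbitofrontal cortex to the cingulate surface, build a square above it, extend this equally forward and backward into a cube, and keep the white matter. Align participants and sample a few hundred common directions. In each native space, divide every amplitude in this region by the across-participant standard deviation for its voxel and direction. Then repeat the tracking with identical settings, compare the routes with macaque tracing, and publish both maps, because human ground truth is lacking.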